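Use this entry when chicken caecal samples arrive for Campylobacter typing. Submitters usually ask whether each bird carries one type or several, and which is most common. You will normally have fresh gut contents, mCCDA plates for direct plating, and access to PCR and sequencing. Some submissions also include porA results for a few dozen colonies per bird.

The customary approach types n colonies and, if they agree, caps other types at 1 − 0.05^(1/n). That cap applies only to pickable colonies. Picks often overlook a co-dominant type on the same plate and can all come from a minority type.

1. **Mix, then freeze one portion and plate another.** The frozen portion escapes selection by culture.
2. **Take any isolates, then sweep up all growth.** Include confluent areas, since overlooked types may be there.
3. **Extract both, bead beating the frozen portion.** Dilute tenfold initially to reduce PCR inhibition.
4. **Deeply sequence triplicate, high-fidelity amplicons of the porA short variable region.** Include blanks and a known mixture to expose contamination and PCR bias.
5. **Call exact variants, allowing length differences.** Drop chimeras, sequences with stop codons and variants totalling ten reads or fewer, as these are likely artefacts.
6. **Confirm rarefaction plateaus and equalise depth.** This makes profiles comparable.
7. **Report abundance from direct reads and culturability from sweeps.** Plating can shift proportions.

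With picks alone, write: "One type was detected among n colonies; other types, even abundant ones, cannot be excluded."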